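In untreated hippocampal slices cultured from week-old mice, whole-slice NeuroD1 mRNA stays roughly constant for two weeks, even though production of new granule cells falls by about nine-tenths in the first week. Tracking neurogenesis by NeuroD1 qPCR would therefore tell you that it is preserved when most of it is gone.

One possible explanation, which is not established, is that granule cells maturing in culture fail to switch NeuroD1 off. Alternatively, mature neurons may normally carry enough transcript to mask the loss of progenitors, in which case bulk NeuroD1 could mislead in fresh hippocampus too.

Either way, measure doublecortin (DCX) mRNA instead in untreated slices, optionally adding Hes5. Both show the decline that NeuroD1 misses. Harvest freshly cut slices as your day 0 baseline, because much of the fall happens within three days. Sample again around days 3, 7 and 15, collecting replicate pools of four to six slices. Normalize to ribosomal protein S12 and express each target relative to day 0.

Expect both transcripts to fall to roughly half by day 3 and a quarter later on. Read them for direction only, since they understate the drop in new cell production. Part of their fall could reflect normal maturation, so include fresh age-matched tissue before attributing it to culture.

This pattern holds for interface cultures switched to serum-free medium on day 5. It is not established for other ages, species, media, reference genes or dentate-only RNA.

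To keep NeuroD1 or work in another system, measure all three transcripts at days 0 and 7. Give separate sister slices 10 μM BrdU for 48 hours from each day, culture 14 more days, and count BrdU/Prox1 double-positive cells per dentate area. If counts clearly change, use whichever transcript changes with them. If none does, count cells. If counts stay flat, flat NeuroD1 proves nothing, so keep counting. This shows whether a marker misleads, but not why.

Under drug treatment, DCX can disagree with POMC-eGFP, a reporter of immature granule cells. Compared with untreated slices, indomethacin slows reporter loss but lowers DCX, whereas the P2Y12 antagonist PSB 0739 preserves DCX for about a week without preserving the reporter. Which readout is right is not established. Hes5 is no safe fallback, since it appears unaffected when ciliary neurotrophic factor lowers both.

NeuroD1 remains appropriate for staining individual progenitors in vivo alongside an immature-cell marker such as DCX, and for qPCR when the transcript itself is the question, as in confirming a knockdown. To follow neurogenesis in untreated slices, use DCX against a day 0 baseline. To claim that a treatment changes it, count newly born cells.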